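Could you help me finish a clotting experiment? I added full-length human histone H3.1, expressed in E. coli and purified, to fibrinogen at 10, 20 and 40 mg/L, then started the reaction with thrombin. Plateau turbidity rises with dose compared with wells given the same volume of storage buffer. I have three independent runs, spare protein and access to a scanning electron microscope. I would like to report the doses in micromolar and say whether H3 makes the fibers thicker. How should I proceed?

Your H3 was expressed in E. coli, which settles the first thing I check in a histone experiment. Trouble arises when "H3" means the arginine-rich calf thymus fraction, type VIII-S. Core histones co-purify from tissue, and that product is likely to be mostly H4 and H2 variants, so its lots need analysis and its effects belong to a mixture. Your protein was made on its own, without those companions. You can treat it as H3 and analyze the experiment in the normal way.

1. Convert the doses by dividing mg/L by 15.3 kDa. They come to about 0.65, 1.3 and 2.6 µM. No correction for other histones is needed.

2. Subtract each well's starting absorbance from its plateau. Average the replicate wells within each run, and compare each dose with that run's storage buffer control.

3. Plot the change against concentration, showing all three runs. Use the runs as your independent replicates when estimating uncertainty.

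4. Prepare clots for microscopy with and without H3, keeping fibrinogen, thrombin, salt, calcium and clotting time the same as in the plate assay. Fix and process them together. You need these images because higher turbidity alone does not establish that fibers are thicker.

5. Code the samples so that the person measuring them does not know the dose. Measure diameters in several randomly chosen fields per clot, summarize each clot, and compare the conditions across independent preparations.

6. Report the reagent as recombinant human H3.1, with its source and lot, and give both mass and molar concentrations.

If diameters increase, you can conclude that H3 thickens fibrin fibers under your conditions. If they do not, report that H3 raises turbidity without a detectable change in diameter.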